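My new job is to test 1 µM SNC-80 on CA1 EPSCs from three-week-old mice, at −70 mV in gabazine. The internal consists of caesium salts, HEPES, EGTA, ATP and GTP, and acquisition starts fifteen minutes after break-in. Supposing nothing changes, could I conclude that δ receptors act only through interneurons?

I'd be replacing the cytoplasm before taking my baseline. Small inhibitory molecules escape during such an exchange, and a treatment that works by lifting their inhibition then looks inert.

Here those molecules are polyamines, which restrain calcium-permeable AMPA receptors. EPSCs could more than double before I start looking. I'd mistake the plateau for a healthy baseline and wrongly credit interneurons with everything.

So I need 100 µM spermine in the pipette, even at −70 mV. With it, δ agonists can enhance EPSCs despite GABA-A blockade, apparently by relieving polyamine block. Reports vary between labs, so I'll interleave cells with and without spermine, recording from break-in. I'll divide the amplitude at 10–15 minutes by that of the first 30 seconds, looking for a ratio near one with spermine, and only then add SNC-80 for 10–20 minutes.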